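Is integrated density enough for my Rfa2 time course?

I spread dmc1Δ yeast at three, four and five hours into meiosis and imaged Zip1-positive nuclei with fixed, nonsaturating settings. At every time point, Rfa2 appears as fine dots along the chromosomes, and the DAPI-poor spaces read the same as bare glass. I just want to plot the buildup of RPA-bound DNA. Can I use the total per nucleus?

Your signal arises when resection exposes single-stranded DNA and RPA coats it. Totals become misleading when RPA also gathers into large clumps away from chromatin, because those can form without any resection.

You say the DAPI-poor spaces match bare glass throughout, so that source is absent and no extra masking is needed. Yes, use integrated density. Subtract nuclear area times local background per pixel, and plot the result against time for each replicate culture. Label it as relative RPA accumulation, since both additional breaks and longer tracts can raise it.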